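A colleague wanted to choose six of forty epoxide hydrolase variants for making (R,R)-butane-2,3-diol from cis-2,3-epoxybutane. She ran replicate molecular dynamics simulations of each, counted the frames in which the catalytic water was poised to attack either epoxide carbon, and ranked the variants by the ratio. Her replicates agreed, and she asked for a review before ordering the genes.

Her ranking is a reasonable basis for the order. Counting near-attack conformations becomes unreliable when the reacting atoms carry bulky or conjugating groups, such as phenyl rings, because the deciding clashes and orbital alignment appear to develop only in the transition state. Her epoxide carbons each carry just a methyl group and a hydrogen, so there is no aromatic ring to align and little bulk to collide. For such a small aliphatic substrate, counting is a useful screen. She should order the top six and measure their enantiomeric excess as usual.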